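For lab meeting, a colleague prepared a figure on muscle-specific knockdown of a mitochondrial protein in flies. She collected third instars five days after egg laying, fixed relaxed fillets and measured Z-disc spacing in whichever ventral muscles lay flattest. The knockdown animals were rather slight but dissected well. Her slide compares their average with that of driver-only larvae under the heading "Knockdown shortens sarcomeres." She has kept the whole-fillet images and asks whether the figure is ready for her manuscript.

The heading is premature, because slighter larvae tend to have shorter sarcomeres even at the same instar. The resulting bias is roughly the slope of sarcomere length on fibre length, multiplied by the gap in mean fibre length. Under pessimistic, proportional scaling, a 10% mismatch moves an 8.5 µm sarcomere by 0.85 µm. A real genetic effect may be just 1–1.5 µm.

She should treat her images as a pilot, remeasuring VL3 alone and plotting spacing against attachment-to-attachment length by genotype. That plot matters because not every lab finds the same dependence.

Next she should commit to a shared range of fibre lengths, perhaps 400–500 µm, and collect similarly sized, identically pinned larvae. Each animal contributes one mean from its qualifying fibres. She should list exclusions and verify that fibre lengths now balance. Poor overlap calls for better-matched animals.

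A gap that disappears may reflect size alone, although if knockdown directly shortens fibres she needs both analyses and body weights. She should also exclude Tubby carriers, whose sarcomeres are short, and assay crawling, because less active muscle can develop longer ones.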